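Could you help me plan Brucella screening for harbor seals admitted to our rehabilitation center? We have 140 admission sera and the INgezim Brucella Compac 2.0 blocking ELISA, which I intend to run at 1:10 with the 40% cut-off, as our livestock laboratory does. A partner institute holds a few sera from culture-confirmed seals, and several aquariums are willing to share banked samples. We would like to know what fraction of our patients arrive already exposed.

Those outside samples should go on your first plates. The kit counts anything that hinders its antibody as inhibition, and in dolphins, livestock dilutions make some unexposed animals look positive. A provisional 1:20 addresses that in dolphins, but seals need their own titration.

Ask the aquariums for dozens of sera from harbor seals that have had no wild contact, no signs suggesting brucellosis and negative past serology. Your patients cannot fill this role because their status is unknown. Use the institute's sera as positives.

Put both groups through duplicate wells at final dilutions of 1:5, 1:10, 1:20 and 1:40. Convert optical densities (OD) to inhibition with 100 × (1 − sample OD / negative control OD), and plot them against the 40% line. Discard any dilution at which an aquarium negative crosses it. From the rest, take the one catching the most confirmed seals, as excessive dilution hides real antibodies.

Recheck on separate reference sera if possible, then screen your admissions. With so few positives, sensitivity will remain uncertain, so give confidence intervals and call the setting provisional.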